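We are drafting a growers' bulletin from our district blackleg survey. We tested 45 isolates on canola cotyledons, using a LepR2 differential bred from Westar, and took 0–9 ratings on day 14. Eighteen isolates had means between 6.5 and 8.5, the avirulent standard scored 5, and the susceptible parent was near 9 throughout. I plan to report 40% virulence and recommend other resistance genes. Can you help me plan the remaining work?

Publishing 40% now could steer growers away from a gene that still recognises these isolates. In Westar-derived material, LepR2 can respond so feebly that avirulent isolates land in the susceptible range. Your standard offers little protection, since the size of that shift depends on the isolate.

1. Relabel the eighteen as undetermined, and hold the recommendation.
2. Obtain verified, homozygous seed with LepR2 in a strongly expressing background, such as Topas, plus the parent without the gene.
3. Run the eighteen on both lines with several known avirulent isolates and one virulent isolate. Set your cutoff from these controls, expecting about 2–5 and over 8, respectively, on the differential.
4. Rate about 32 lesions across eight seedlings per combination on days 10 and 14. Repeat any isolate that fails to pass about 8 on the parent.
5. Count an isolate as virulent when the differential is nearly as diseased as the parent, and as avirulent when it clearly resists.

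Recalculate the percentage from those calls. The guide ranges rest on few isolates, so trust your controls first, and tell growers that seedling results do not establish field performance.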